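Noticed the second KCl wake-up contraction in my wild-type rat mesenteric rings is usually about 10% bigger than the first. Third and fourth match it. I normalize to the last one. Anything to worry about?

No, that is normal. The first KCl contraction after dissection and mounting is often a little smaller while the tissue recovers its ion gradients and settles at its new length, which is why the wake-up is done. Matching second, third and fourth responses show that the rings have stabilized, so the last one is a sound reference. Keep the same routine across groups and carry on.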